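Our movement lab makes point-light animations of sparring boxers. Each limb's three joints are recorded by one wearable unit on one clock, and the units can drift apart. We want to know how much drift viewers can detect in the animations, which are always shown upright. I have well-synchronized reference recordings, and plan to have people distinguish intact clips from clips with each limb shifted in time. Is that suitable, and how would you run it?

Viewers respond differently to timing errors within limbs and between limbs. Only the former show a clear upright advantage, so whole-limb shifts are a poor choice when an inversion cost is meant to demonstrate biological motion processing. You are measuring the visibility of drift in upright displays, and the joints of each limb share a clock. Shifting whole limbs reproduces your fault, so go ahead as planned.

1. Use the same markers and dot appearance as in your finished animations, for both alternatives, so that the threshold applies to what people will actually watch.
2. Choose the intact segment and the segment to be shifted independently, leaving enough recording before and after them.
3. Give both the same duration S. About 1.5 seconds is a reasonable start, or longer if your usual clips are longer. Avoid brief presentations, because errors between limbs take a while to see.
4. Express strength as k = (W − S)/S, with W the window that holds all the shifted segments. Draw one offset per limb uniformly from −kS/2 to +kS/2.
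5. At each time t, plot all three joints of a limb at their recorded positions for t plus that limb's offset.
6. Present the alternatives in random order, ask which is intact, and adjust k with a staircase.
7. Fit each viewer's 75 percent correct threshold. Multiply it by S to obtain the width of the offset range in seconds, and report how that varies across viewers.

Set your drift tolerance comfortably below those values, since people can sometimes notice errors smaller than their threshold. The answer may depend on the action, so repeat the measurement if you start animating something other than boxing.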